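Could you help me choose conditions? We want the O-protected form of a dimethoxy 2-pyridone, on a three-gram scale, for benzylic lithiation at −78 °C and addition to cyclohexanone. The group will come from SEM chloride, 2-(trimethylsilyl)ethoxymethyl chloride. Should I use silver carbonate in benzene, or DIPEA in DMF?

Your first option assumes that a selectivity rule survives a change in the kind of electrophile. When bonds form by another pathway, a different atom may win. The silver rule describes ordinary alkyl halides, but yours is a chloromethyl ether, so you risk putting all three grams into the N-isomer.

Its close relative, chloromethyl ethyl ether, can do just that to methoxy pyridones, possibly owing to oxocarbenium character. Low polarity also favours nitrogen, while DIPEA in DMF can give about 4:1 for oxygen. The N-isomer can show the normal anion colour without adding to a ketone. The evidence is narrow, and SEM needs its own trial.

Start with DMF, at 0.3 M, using 2 equivalents of DIPEA and 3 of chloride for 3 hours at room temperature. Before lithiating, look for the acetal carbon around 90 ppm. A signal in the 70s points to nitrogen.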